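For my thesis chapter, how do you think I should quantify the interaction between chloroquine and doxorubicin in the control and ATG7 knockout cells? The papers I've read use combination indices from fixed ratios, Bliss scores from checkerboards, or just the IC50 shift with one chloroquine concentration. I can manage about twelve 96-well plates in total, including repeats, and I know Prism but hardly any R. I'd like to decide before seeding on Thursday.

I'd run a small checkerboard and use Bliss excess as your main measure. Your real question is whether the interaction changes without ATG7, and Bliss lets you compare the lines at identical doses. Fixed-ratio combination indices need good curves for both drugs and become awkward when the lines differ in sensitivity.

Use two plates to find the single-drug ranges, one per line, then six for three independent repeats with both lines run together. That leaves four spare. The inner 60 wells will hold duplicate grids of seven doxorubicin by four chloroquine concentrations, each including zero, plus four cell-free blanks. Fill the edges with PBS. Try threefold doxorubicin steps around the IC50 and chloroquine at 5, 10 and 20 µM, adjusted so the top dose alone costs no more than about 30% viability. Treat for 48 or 72 hours, seeding so that controls stay subconfluent.

Normalise each line to its own vehicle wells. Expected viability is the product of the two single-drug viabilities, and Bliss excess is expected minus observed, so 0.8 and 0.5 predict 0.4, and observing 0.25 gives 15 percentage points. Calculate this in Excel, then make heat maps in Prism. Average over a dose window chosen from the pilot, avoiding near-total killing, and compare the lines with a paired t test using one score per line per repeat. Report the difference with its confidence interval.

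The same plates give you IC50 shifts, which make an intuitive second figure. A single chloroquine dose is the better design only if noisy wells force you into more replicates, and if an examiner wants dose additivity, the SynergyFinder website calculates Loewe scores without R.

Before Thursday, check that you have a blot showing loss of ATG7 and LC3-II. If the interaction persists in a confirmed knockout, that suggests chloroquine is acting independently of canonical autophagy.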